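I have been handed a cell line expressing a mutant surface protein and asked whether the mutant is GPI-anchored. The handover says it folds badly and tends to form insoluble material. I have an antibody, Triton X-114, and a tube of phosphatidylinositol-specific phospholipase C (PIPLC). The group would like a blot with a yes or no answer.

My instinct is to collect the detergent phase and digest it. But that assumes the lipid is exposed. Aggregates probably hide it, so a sizeable minority could stay aqueous and I would call it anchorless. Unfolding the detergent phase later would not bring it back. I need 3 M guanidine in the lysate from the outset.

That creates a second problem, because PIPLC can fail even after dilution to 0.5 M. I can use the first separation to drain away the guanidine while keeping my protein concentrated.

I will make 2% and 0.1% Triton X-114 in PBS, pH 7.4. Every separation will mean 10 minutes at 37°C, then 10 minutes at 21,000 × g without cooling.

First I extract one 35-mm well in 400 µL of the 2% buffer for 30 minutes on ice and clear it (16,000 × g, 2 minutes, 4°C). I keep some to partition natively, which will show by comparison whether masking occurred.

Each reaction gets 120 µL extract and 120 µL of 6 M guanidine hydrochloride for 45 minutes at room temperature. Then I add 150 µL of the 2% buffer and 1,000 µL of the 0.1%, separate, and take off every bit of upper layer. The roughly 50 µL left gets 550 µL of the 0.1% buffer and sits on ice until clear. Now I am near 0.04 M.

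One tube receives 8 U PIPLC and its partner none. After 2.5 hours at room temperature, I separate, add 30 µg BSA per phase, precipitate with methanol/chloroform, boil in SDS sample buffer, and blot matching proportions.

I will trust disappearance from detergent most, as PVDF retains cleaved protein poorly. These conditions are barely tested beyond prion mutants, so I will reprobe for an endogenous anchored protein. If that stays put, I need another wash or fresh enzyme. My answer will be qualitative.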